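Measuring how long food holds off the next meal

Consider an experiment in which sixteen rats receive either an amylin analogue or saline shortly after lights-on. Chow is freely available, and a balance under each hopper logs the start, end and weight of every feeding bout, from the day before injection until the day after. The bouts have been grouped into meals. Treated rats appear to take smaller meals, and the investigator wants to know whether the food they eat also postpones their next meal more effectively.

A rat often begins eating with food still in its gut. Half a gram added to 2 g leaves it as full as 2.5 g eaten from empty, yet for the same subsequent wait, the traditional satiety ratio (interval divided by meal size) is five times larger. The ratio also mixes baseline waiting with the delay caused by food. Smaller meals can therefore look like stronger satiety. The remedy is to regress intervals on reconstructed fullness.

First, choose one emptying constant for both groups. Fullness x empties as dx/dt = −k√x, so if x₀ grams clear in time T, k = 2√x₀/T. Lacking emptying data, take the k that best predicts held-out saline intervals.

Next, work through each rat's bouts, starting from zero after a long pause on the pretreatment day:

x_start[i] = max(0, √x_end[i−1] − k × gap/2)²

x_end[i] = x_start[i] + grams[i]

The gap is the time since eating last stopped. Carry fullness across lighting changes, but analyse light and dark separately, as you would fasted and fed animals.

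Pair every complete intermeal interval with fullness at its start, and fit `interval ~ fullness * group + (1 | animal)`, with random slopes if estimable. This shares information among rats with few meals. The intercept estimates baseline waiting, and the slope estimates extra delay per gram. Compare slopes and predicted intervals at matched fullness.

Check the line against a moving average, compare its prediction errors with the ratio's, and repeat at 0.5 and 1.5 times k. Expect wide scatter and weaker dependence at night. Mean daytime intervals should roughly follow 2√x/k.

Finally, assess satiation by logistic regression of whether each bout ends its meal on fullness, since a drug may shorten meals without changing intervals.

The supporting evidence comes mainly from rats on one chow. Fullness is also only modelled: amylin slows gastric emptying, and distinguishing that from greater sensitivity requires an independent emptying measurement.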